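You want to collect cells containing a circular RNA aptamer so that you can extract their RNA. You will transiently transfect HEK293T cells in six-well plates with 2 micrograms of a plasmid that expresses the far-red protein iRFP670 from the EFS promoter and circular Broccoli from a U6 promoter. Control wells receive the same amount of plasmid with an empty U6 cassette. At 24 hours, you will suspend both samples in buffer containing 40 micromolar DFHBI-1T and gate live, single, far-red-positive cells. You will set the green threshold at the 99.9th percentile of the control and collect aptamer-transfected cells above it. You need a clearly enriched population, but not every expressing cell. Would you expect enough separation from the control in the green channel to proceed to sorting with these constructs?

Broccoli is dimmer per molecule than a good fluorescent protein, so separation depends on having a great deal of it. A short linear aptamer can be degraded too quickly to rise far above background. A circle has no ends for exonucleases to attack, and U6-driven circular aptamers can accumulate to micromolar levels in HEK293T cells. These cells transfect readily, and 2 micrograms per well is an ordinary dose. The RNA may still be accumulating at 24 hours, but the best-transfected cells should already be bright.

The dye adds some green background, and the cells have their own autofluorescence. My control receives the same dye and the same amount of plasmid, so the threshold includes both, along with any effect of transfection stress. iRFP670 emits far from the green channel and is present in both samples anyway. DFHBI-1T enters cells readily, and 40 micromolar is well above its dissociation constant. Binding is reversible, so washing would drain the signal, but the cells stay in dye until they pass the laser. Fading in the collection tube would not remove the RNA.

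Am I discarding useful cells at the far-red gate? Probably some, because EFS is a modest promoter and iRFP670 needs biliverdin to fluoresce. Cells with few plasmid copies may contain aptamer yet score as negative. Since both cassettes are on one plasmid, though, the cells that pass should tend to be those richest in Broccoli. That costs yield while favoring enrichment, a trade I can accept.

The threshold admits about one background cell per thousand. If even 10 percent of the gated aptamer sample exceeds it, background would account for only about 1 percent of the collection. The two distributions can therefore overlap substantially and still give me what I need.

I expect a clear green-positive population, probably a broad tail, and I am fairly confident of that even though I cannot predict its size. I will sort with these constructs as planned, keeping the dye in the sample buffer throughout.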